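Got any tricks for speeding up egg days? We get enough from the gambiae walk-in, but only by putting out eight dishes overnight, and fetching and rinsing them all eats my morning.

You may only need one or two dishes if you light them. In a dark walk-in, gambiae can miss the dishes and lay on the floor, especially shiny metal, so check there for eggs. Try a dish near their resting shelter with a dim, cool lamp aimed at it all night, just bright enough to pick it out. It may not help in every cage, so keep a couple of the old dishes out for the first round or two, and check that total yield and hatch hold up before dropping them.

I'd also line the dishes with filter paper so there's almost nothing to rinse. Gambiae lay readily on wet paper, so put it over a thin layer of soaked cotton wool or sponge, wet enough to keep a glistening film overnight. In the morning, lift out the papers and either float the eggs straight into larval trays or hold them damp in a covered box for up to a day. Don't let them dry out.

If the lamp doesn't help, try replacing the eight dishes with two or three wide, shallow, dark trays of about the same total area. Put them where your heaviest dishes usually sit, since a few positions may be supplying most of the eggs.

If your colony prefers open water, pour all the dishes or trays through one fine mesh sieve, around 100 µm, or a coffee filter. A coarse strainer on top catches dead adults, and you only need one rinse with a wash bottle.

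Cut the papers in bulk, fill and label the larval trays the afternoon before, and carry everything out in one lidded tub so it's a single trip.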